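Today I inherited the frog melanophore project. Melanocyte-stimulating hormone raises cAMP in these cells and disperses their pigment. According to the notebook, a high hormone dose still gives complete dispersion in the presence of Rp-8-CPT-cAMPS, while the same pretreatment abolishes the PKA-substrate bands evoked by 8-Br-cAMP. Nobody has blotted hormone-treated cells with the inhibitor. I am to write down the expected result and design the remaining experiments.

My prediction is a partial loss of the hormone-evoked bands. It is tempting to infer an unchanged blot from unchanged dispersion, but moving pigment might require only a small, saturated PKA pool. The blot adds up many pools, which need not share that reserve.

1. I will collect matched hormone concentration curves for cAMP, phosphorylation and dispersion. Even if dispersion saturates far earlier than cAMP, only the phosphorylation curve can tell me about the blot's reserve.

2. The central experiment is to match hormone and analog doses for phosphorylation, then test each with and without antagonist. Inhibition is 1 − (increase over basal with inhibitor)/(increase over basal without inhibitor). I expect a value near one for the analog and an intermediate value for the hormone.

3. I will repeat this with ATP-competitive H89, which could reverse that ranking. Because H89 hits other kinases, I also need the inhibitor peptide PKI and an inactive control. I will verify delivery by blot, and express PKI if the permeant form does nothing.

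4. I will measure full dispersion curves with each inhibitor, reporting maxima and ΔpEC50, control minus inhibited. The fold shift is 10^ΔpEC50. The antagonist may shift the curve a few fold without lowering its top, whereas H89 and PKI may lower the maximum.

5. Finally, I will inhibit adenylyl cyclase at submaximal hormone doses. If cAMP is well mixed and roughly proportional to dose, leaving a fraction f of synthesis should shift the curve by 1/f. No shift would suggest locally saturated sites. To check for resistant cyclase, I will confirm that cAMP and phosphorylation fall, and ask whether a receptor making less cAMP is more vulnerable.

These expectations come from limited evidence in vascular muscle, where local cAMP was inferred. If my curves show that dispersion has little reserve, it may follow the blot closely.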